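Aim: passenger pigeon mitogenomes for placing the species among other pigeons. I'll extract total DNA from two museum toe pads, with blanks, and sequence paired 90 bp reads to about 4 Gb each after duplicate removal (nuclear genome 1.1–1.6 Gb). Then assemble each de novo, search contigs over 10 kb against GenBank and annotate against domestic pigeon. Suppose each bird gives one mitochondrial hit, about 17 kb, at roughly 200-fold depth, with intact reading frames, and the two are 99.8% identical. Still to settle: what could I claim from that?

Let's follow the material through. Extraction releases nuclear DNA too, so could we have assembled a nuclear copy of mitochondrial sequence? Dividing 4 Gb by 1.1–1.6 Gb gives at most about threefold to fourfold nuclear coverage. Our contig is over fifty times deeper, so a nuclear insertion would need dozens of copies, with intact reading frames, to mimic it. That is very unlikely.

Storage and any preservatives fragment or damage DNA, and library polymerase copies deaminated cytosines as thymines. Those errors are scattered, however, and 200-fold depth outvotes them.

Reagents and museum handling could introduce another pigeon's DNA, but it would have to dominate both samples. Clean blanks and sequences distinct from domestic pigeon would make that remote. Roughly 34 differences between birds also fit two individuals of one species. Domestic pigeon only guides annotation, so it cannot bias the assembled bases.

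We can therefore claim two essentially complete, mutually corroborating passenger pigeon mitogenomes, suitable for phylogenetic placement. We should check the circular join and control-region repeats before calling them complete. Placement then needs a tree with broad pigeon sampling, and it will describe the maternal lineage.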